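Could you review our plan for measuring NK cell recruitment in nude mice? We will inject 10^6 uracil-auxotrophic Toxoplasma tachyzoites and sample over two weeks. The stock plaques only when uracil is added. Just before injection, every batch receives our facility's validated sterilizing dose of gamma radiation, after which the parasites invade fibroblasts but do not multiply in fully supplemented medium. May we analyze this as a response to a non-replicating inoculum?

Most people would confirm that the prepared inoculum fails to grow in culture and then proceed, and that is the right approach here.

Extra work is needed when a missing nutrient is the only thing preventing division. Some auxotrophs can use very small amounts of uracil, so they look arrested in unsupplemented medium yet multiply in an immunodeficient mouse. In that situation, you would titrate uracil alongside a strain the host tolerates.

Your parasites are also irradiated, and they fail to multiply even when uracil is plentiful. Their arrest comes from radiation damage, which host nutrients cannot reverse. Knowing their uracil threshold would add nothing to this experiment.

Keep the dosimetry record for each batch, and put an aliquot into supplemented fibroblasts as your routine check, with unirradiated stock as the positive control. Hold the interval between irradiation and injection constant, because extracellular tachyzoites lose invasiveness over time. Include vehicle-injected mice and use your normal welfare monitoring. You can then analyze recruitment as planned and describe the inoculum as irradiated and non-replicating.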